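Dear colleague,

Until enough time has passed, a slow process looks exactly like one that will never happen. Wet a dried latex film and cool it promptly in a calorimeter, and it seems to hold no bound water capable of freezing. Soak it for a week and that fraction appears, probably because water needs time to penetrate.

Bacteria can mislead us too. E. coli mutants that resist sulfonamides grow so sluggishly on those drugs that plates read at the customary two days suggest no resistance, whereas a week brings colonies. The mechanisms differ, but both zeros come from the timetable. That brings me to your plan.

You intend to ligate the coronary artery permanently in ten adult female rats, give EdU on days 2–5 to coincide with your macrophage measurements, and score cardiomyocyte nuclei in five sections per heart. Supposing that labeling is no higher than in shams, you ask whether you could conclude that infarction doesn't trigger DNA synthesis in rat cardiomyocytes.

Your only window was chosen for fast-reacting cells, so anything slower could pass for unresponsive. Day 5 is your two-day plate, and the muscle cells may be the colonies still to come. You could claim only that you detected nothing on those days.

In adult male FVB/NJ mice with this injury, cardiomyocyte labeling peaks around days 12–15, at about 0.5% of border and 2% of infarct nuclei. First-week dosing yields a tenth of that or less. Nobody knows why, and for rats I have only a suspicion. Since EdU marks just the cells replicating near each dose, keeping the animals longer won't settle it. Pilot staggered four-day injection windows across three weeks, holding the dose and delay to harvest constant, and label your main cohort wherever a peak emerges.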